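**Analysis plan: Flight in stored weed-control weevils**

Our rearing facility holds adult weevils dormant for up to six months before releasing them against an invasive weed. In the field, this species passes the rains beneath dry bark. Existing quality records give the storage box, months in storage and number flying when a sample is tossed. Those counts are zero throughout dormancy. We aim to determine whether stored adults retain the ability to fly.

**Primary outcome.** We will measure takeoff from a wet tile standing in water. The existing zeros will not be interpreted as flight loss, because dormant beetles that can fly may be wholly unresponsive to tossing. For an insect that seeks dryness, a wet surface supplies a motive to depart, and surrounding water prevents it from walking off.

**Apparatus.** An earthen tile will sit in a plastic tray, touching no wall. Water will reach halfway up it, leaving the upper face wet and exposed.

**Validation.** The method rests on qualitative evidence from a single darkling beetle species and may not transfer to weevils. We will first assign separate dormant groups to tossing and to the tile, accepting flight in either as proof of ability. If the weevils tolerate wetness or readily cross the water, we will seek another stimulus. No standard duration exists, so our cutoff will comfortably exceed the longest pilot takeoff time.

**Sampling.** Each month, continuing past arousal, we will draw about 20 adults at random across boxes. They will be tested one at a time so that they cannot set each other off. Cutoff, water depth and testing hour will remain unchanged.

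**Calculation.** Each adult will be classed as flying off, remaining or entering the water. The monthly flight proportion is the number flying off divided by the number tested. We will present both counts, show water entries separately and keep the old toss records out of this calculation.

**Months without flight.** A zero will prompt a check of the apparatus with active weevils, when available, and a test with another escape stimulus. Muscle breakdown does occur in some diapausing beetles, but we will report it only if dissection confirms it.

**Interpretation.** Proportions will be treated as minimum estimates of takeoff ability, since an unknown fraction of capable adults may stay. They will not be used to predict dispersal distance.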